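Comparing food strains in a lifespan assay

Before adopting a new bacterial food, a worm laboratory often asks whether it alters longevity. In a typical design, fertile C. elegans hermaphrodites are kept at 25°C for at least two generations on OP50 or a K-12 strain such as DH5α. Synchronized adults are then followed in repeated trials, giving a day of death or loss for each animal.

Designate the generalized Wilcoxon test as primary before scoring begins. In R, use `survdiff` with `rho = 1`, stratifying by trial. This stresses early adulthood, when food chiefly affects mortality. Because the curves often converge or cross afterward, logrank can miss a shift of around 15% in mean lifespan.

Include the logrank result, but never read it as a limit on the effect. For that, use the confidence interval for the difference in Kaplan-Meier means. Support for this timing comes from a single laboratory, so verify it by plotting mortality against age.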